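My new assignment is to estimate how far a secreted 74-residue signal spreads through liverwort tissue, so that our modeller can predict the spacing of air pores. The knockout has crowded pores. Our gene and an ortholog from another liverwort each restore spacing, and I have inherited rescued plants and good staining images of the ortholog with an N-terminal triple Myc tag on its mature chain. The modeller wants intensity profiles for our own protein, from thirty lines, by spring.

The model will inherit whatever is wrong with the molecule I measure. Copying the Myc design could give me smooth profiles of a protein with no activity. Shared function does not ensure shared packing, charge or processing at the tagged end, and arrival in the cell wall would not prove that the fusion works. Rescue has to come before the thirty lines.

1. I will regard our Myc fusion as untested and look for important residues near the insertion, which would lower my hopes further. The evidence is too thin to supply a safe level of sequence identity.

2. I will build it in parallel with a single Myc version and a C-terminal version, while propagating the tagged ortholog plants. This matters most, because I need something to measure even if all three fail.

3. I will size the pilot from the fraction p of untagged lines that rescue. Rounding up ln(0.05)/ln(1 − p) gives a 95% chance of at least one rescuer for an equally active fusion. If p is 0.4, that means six lines per construct.

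4. I will measure pore spacing against wild type, knockout and untagged complement, and check secretion and size by blot. Several lines with intact secreted protein and crowded pores will send me to another design. Only rescuing constructs get expanded.

5. If no native fusion works, I will take profiles from the functional ortholog and label the resulting distance as a surrogate estimate.

6. I will obtain an antibody to our untagged protein and blot extracellular and cellular fractions from wild type, with compartment markers and a cytosolic marker for rupture. Recognition of denatured protein is enough.

That last check tests the compartment but cannot confirm a fine gradient. The modeller needs to know this, and which protein supplied the distance, before fitting anything.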